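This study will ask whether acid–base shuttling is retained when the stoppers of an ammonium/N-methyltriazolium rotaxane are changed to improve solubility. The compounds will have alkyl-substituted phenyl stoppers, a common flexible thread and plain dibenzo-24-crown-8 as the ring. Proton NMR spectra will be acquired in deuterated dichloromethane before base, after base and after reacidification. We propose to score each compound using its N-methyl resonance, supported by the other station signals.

The expected direction of the methyl shift depends on the crown. An amide-linked zinc tetraphenylporphyrin on the ring turns the response to base downfield, and other large aromatic substituents would call for a check of the direction. Every ring in this series is a plain dibenzo crown, so the conventional upfield criterion applies.

For each compound, we will subtract the initial methyl shift from the shift after base. A negative value will be read as arrival of the ring at the triazolium. As routine support, we will tabulate the triazolium C–H, expected about 1.5 ppm downfield of its initial position, the adjoining CH₂, expected about 0.7 ppm downfield, and the ammonium-flanking CH₂ groups, expected about 1.2 ppm upfield.

The final spectrum will be compared with the first to assess recovery. Compounds with inconsistent signals or poor recovery will be listed as unconfirmed and rerun. Those with an upfield methyl, concordant station signals and approximate recovery in acid will be classified as reversible shuttles.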